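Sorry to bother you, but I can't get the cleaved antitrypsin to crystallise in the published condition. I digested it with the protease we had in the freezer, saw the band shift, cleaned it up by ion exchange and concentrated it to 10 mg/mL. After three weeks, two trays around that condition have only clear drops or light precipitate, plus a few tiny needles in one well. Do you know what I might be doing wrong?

My best bet is the protease. A different enzyme can cut elsewhere in the loop or leave ragged ends, changing crystal contacts while giving the same band shift. Check by intact mass, especially the roughly 4 kDa fragment. If it differs, redigest with the published enzyme, inhibit it and repurify. Check their protein source too, since glycosylated plasma protein crystallises differently from recombinant.

If both match, you probably just need nucleation, so try seeding now. Confirm the needles are protein by UV, crush them in 50 µL of reservoir solution, and streak your clear drops. Also set fresh drops with tenfold serial seed dilutions at 70 to 100% of that well's precipitant concentration.

If those stay clear, try 15 to 20 mg/mL, then seed into a broad screen.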